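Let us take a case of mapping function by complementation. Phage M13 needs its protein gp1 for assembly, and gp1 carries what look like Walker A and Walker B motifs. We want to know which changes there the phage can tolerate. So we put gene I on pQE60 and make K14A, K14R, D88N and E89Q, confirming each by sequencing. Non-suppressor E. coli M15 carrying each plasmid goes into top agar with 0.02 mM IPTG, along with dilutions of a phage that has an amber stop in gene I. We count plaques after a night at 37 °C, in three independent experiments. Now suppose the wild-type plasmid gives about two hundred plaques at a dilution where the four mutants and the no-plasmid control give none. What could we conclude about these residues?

The wild-type plasmid shows that gene I supplied in trans rescues the amber phage at this induction level, and the empty no-plasmid plates show that revertants and readthrough contribute nothing at this dilution. Each mutant therefore plates at least roughly a hundredfold less efficiently than wild type.

The main alternative I would weigh is that the substitutions stop gp1 from accumulating, since sequencing confirms only the gene. To explain your result, they would have to push the protein below the level needed for even a small plaque. That can happen with an individual mutant, but these are single changes in an otherwise identical construct, and three of them are conservative. Walker lysines and carboxylates normally contact nucleotide, magnesium or the attacking water, and replacing them usually leaves a folded but inactive protein. Losing the protein in all four cases is unlikely. A blot of membrane fractions would support a mechanistic claim, but a change that destabilised gp1 would still be one the phage did not tolerate in your assay.

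Gene I also encodes gp11 from an internal start, so you could in principle be damaging two assembly proteins at once. However, gp11 corresponds to roughly the C-terminal third of gp1, far downstream of residues 14, 88 and 89, so its sequence and start site are untouched.

You could conclude that K14A, K14R, D88N and E89Q each abolish or severely impair gp1's ability to support phage production under these conditions. The failure of K14R suggests that positive charge alone is insufficient at position 14, while D88N and E89Q point to a need for both carboxylates. This is the pattern expected of functional Walker A and B motifs and supports a role for ATP binding or hydrolysis in assembly, although it does not measure either activity or exclude residual phage production too low to form plaques.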